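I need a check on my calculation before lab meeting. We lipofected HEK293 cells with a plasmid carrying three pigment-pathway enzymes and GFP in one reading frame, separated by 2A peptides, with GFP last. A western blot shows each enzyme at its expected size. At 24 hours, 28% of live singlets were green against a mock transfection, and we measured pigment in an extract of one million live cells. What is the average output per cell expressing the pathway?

A hasty correction for cells missing an enzyme would shrink your denominator without reason and inflate the output. That correction belongs to experiments with several separate plasmids. There, a cell can express some and miss others, and only about half of expressing cells may show all of three, so each plasmid needs its own reporter.

Your enzymes and GFP come from one transcript on one plasmid. A ribosome reaches GFP after translating the three enzymes, and your blot supports proper separation of the proteins. GFP is therefore a reasonable marker for the whole pathway, and you can calculate as usual.

1. Keep your live singlet gate and the threshold from the mock transfection, checking that the pigment does not fluoresce in the GFP channel.
2. Multiply one million cells by 0.28 to get 280,000 expressing cells.
3. Subtract the signal in a matched mock extract, and divide the remaining pigment by 280,000.

Report this as mean pigment per GFP-positive cell, with the variation between independent transfections. You need no additional colors.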